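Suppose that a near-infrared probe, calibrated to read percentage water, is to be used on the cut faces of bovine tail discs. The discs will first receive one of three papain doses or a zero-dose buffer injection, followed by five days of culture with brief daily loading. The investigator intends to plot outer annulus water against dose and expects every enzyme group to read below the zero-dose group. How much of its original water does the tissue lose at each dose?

Add an uncultured day 0 disc from every animal, and measure each dose against it as well as against buffer. The reason follows from what makes up a reading.

1. Let F be an animal's fresh water content in one region. We assume that its discs share this value apart from scatter, and we randomize them so that disc level favors no group.

2. Let C be the combined change from injection, loading and time in culture. Assuming that the calibration holds for every group, a buffer disc reads V = F + C on average.

3. Let E be the additional effect of a given dose within culture. A treated disc then reads T = F + C + E.

4. The usual subtraction gives T − V = E. This is a valid treatment effect, but the change from the original water content is T − F = C + E. The two agree only when C is zero, and adding doses cannot reveal C because every cultured group contains it.

5. A day 0 disc, read without injection or loading, supplies F and therefore C = V − F.

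In bovine outer annulus, C can be positive while C + E is near zero, so treated tissue looks dehydrated at roughly fresh water content. A zero sum does not imply that the tissue is unaffected. Results for C differ between labs, so estimate your own from fresh and buffer discs of about five animals, and size the dose series accordingly.

Standardize washing, harvest at one point in the loading cycle, and read outer annulus, inner annulus and nucleus immediately after cutting. Estimate all three contrasts per region, accounting for animal and adjusting intervals for multiple comparisons. Declare a match only within a preset margin, and confirm digestion from glycosaminoglycan in tissue and medium.

Draw both reference lines on the plot, and report a fall from original water content only at doses where the interval for T − F is entirely negative.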